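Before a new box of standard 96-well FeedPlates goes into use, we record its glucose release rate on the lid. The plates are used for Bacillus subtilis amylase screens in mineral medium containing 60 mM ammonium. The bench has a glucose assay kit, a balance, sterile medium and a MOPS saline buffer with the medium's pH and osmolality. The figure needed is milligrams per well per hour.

1. Fill the wells with sterile medium, including its ammonium. Above about 20 mM, ammonium roughly halves this silicone's measurable glucose delivery, so even matched buffer overstates the feed about twofold.
2. Incubate as for screening and assay three separate wells per time point. Weigh them to correct for evaporation, which concentrates glucose.
3. Regress glucose mass on time and record the slope. Keep the intercept, because release starts with a burst.
4. Label the result with plate type and medium, since formulations differ and one high-release silicone barely responds to ammonium.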